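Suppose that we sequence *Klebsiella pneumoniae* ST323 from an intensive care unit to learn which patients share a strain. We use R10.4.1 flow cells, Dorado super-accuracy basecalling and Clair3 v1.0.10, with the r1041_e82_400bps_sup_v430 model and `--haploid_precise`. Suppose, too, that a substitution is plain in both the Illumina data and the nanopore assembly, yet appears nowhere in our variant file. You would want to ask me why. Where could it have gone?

It is still in your reads. With this lineage and this setup, Clair3 labels some real SNPs heterozygous, and `--haploid_precise` throws them away without warning, even though they would pass your quality, depth and frequency filters.

Why does it choose that label? That part is unsettled. Read quality may play a role, as may misalignment around indels, or the reads may hold a mixed signal. Nor does every lineage suffer: in *Enterobacter cloacae* ST93 and ST190, Clair3's distances nearly match those from other methods.

You can act without knowing the cause. Start from read mapping at about 100×, and keep repeats where long reads map uniquely. Run Clair3 with `--haploid_precise --no_phasing_for_fa`, and loosen the Illumina cutoffs of quality 30 and allele frequency 0.9 to suit each caller. A frequency near 0.66 can work.

Now comes the step that matters most. On a few alignments, run a second caller, PACU or BCFtools, and run Clair3 again without `--haploid_precise`. Write down every site that the second caller passes and Clair3 calls heterozygous. Look at its depth, its mapping quality and its base counts on each strand.

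If SNPs are going missing, try pooling first. Gather candidate positions from both callers and all isolates, and recount the bases in every isolate. You need both callers because a SNP dropped from every carrier never reaches Clair3's list. Restore a variant when it dominates both strands at normal depth with unique mapping. Anything ambiguous gets an N, or goes for Illumina or Sanger confirmation. Simply admitting every heterozygous call probably adds more errors than it fixes.

Finally, neither mapping nor assembly always wins, so validate both against Illumina on your organism, and compare borderline clusters with polished assemblies. For our intensive care unit, we will score no missing site as reference until a second caller has checked it.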